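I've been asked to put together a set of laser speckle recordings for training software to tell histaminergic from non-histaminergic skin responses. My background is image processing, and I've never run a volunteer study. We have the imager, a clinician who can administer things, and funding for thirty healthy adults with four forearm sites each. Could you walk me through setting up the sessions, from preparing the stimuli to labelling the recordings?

I'd give everyone histamine, cowhage (the standard non-histaminergic stimulus) and a control for each, randomised across the four sites.

1. Get ethics approval and written consent, then pilot on two or three people. Exclude skin disease, pregnancy and severe allergy, and require a week without antihistamines. Your clinician should have allergy treatment ready.
2. Buy 10 mg/mL histamine skin prick solution, saline control and 1 mm lancets. Wearing gloves, count cowhage spicules into batches of 40 to 45, autoclaving half as inactive controls.
3. Rest volunteers for 20 minutes at about 22°C. Mark two sites per forearm, about 10 cm apart, avoiding veins.
4. Cushion the arm, fix the distance, lighting and imager settings, and include a ruler.
5. Record two minutes of baseline. Prick through the drop and blot, or rub spicules in for 45 seconds and remove them with tape.
6. Record for 15 minutes at about one image per second, collecting 0 to 10 itch ratings every 30 seconds. Alternate arms, let itch subside between sites and forbid scratching.
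7. Save raw data labelled with participant, site, stimulus, delivery route, application time and ratings. Flag non-responders and movement.

Cowhage spicules produce little flare, so test whether your software can distinguish them from their control. Stick to spicules, because injected cowhage extract can produce a large flare that your software could mistake for histamine's, probably by reaching deeper nerve endings. Split training and test sets by participant, and mask application marks so they can't give away the label.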